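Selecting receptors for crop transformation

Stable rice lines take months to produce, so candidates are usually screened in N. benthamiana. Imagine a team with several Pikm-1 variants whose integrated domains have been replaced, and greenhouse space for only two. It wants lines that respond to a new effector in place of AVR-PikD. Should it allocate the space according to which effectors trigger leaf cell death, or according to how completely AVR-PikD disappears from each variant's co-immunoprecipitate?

Cell death should decide. Selecting for a lost band can eliminate a successful receptor: the Pikm-1/OsHIPP43 chimera still precipitates AVR-PikD, although that effector neither activates it nor detectably binds its purified replacement domain. AVR-PikD also associates with Pikm-1 that lacks an integrated domain, so include that deletion from the first screen to interpret the bands.

Test each variant with its helper, confirming that AVR-PikD activates the wild type. Transform variants that respond to the new effector but remain quiet with AVR-PikD and with no effector, then test those lines for resistance.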